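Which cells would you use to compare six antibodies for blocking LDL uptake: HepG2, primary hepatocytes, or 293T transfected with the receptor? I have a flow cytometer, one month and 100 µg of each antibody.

HepG2 is the best fit. It takes up LDL well through endogenous receptor and is consistent enough to rank six antibodies in a month. Transfected 293T cells vary widely in expression, and excess receptor can make a good blocker look weak, while primary hepatocytes are costly and change quickly in culture.

Seed about 25,000 cells per well in 96-well plates, let them attach, then give them 24 hours in 5% lipoprotein-deficient serum to raise receptor levels. Assuming your antibodies target LDLR, preincubate for 30 to 60 minutes, then add DiI-LDL or BODIPY-LDL at 5 µg/mL for three hours at 37°C. Keep LDL below saturation so that competition remains visible. Wash, trypsinize and filter, since HepG2 clumps badly, and record median fluorescence in live single cells.

Try seven threefold dilutions from 30 µg/mL, in duplicate 100 µL wells. That uses about 9 µg of each antibody per run, so three independent runs leave over half your stock even with pipetting losses. Include untreated cells, an isotype control, cells without labeled LDL, and a 50-fold excess of unlabeled LDL to define nonspecific uptake. Check the stocks for azide, and remove it or match it in the controls, as it can affect endocytosis.

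Use the first week to establish at least a threefold window over nonspecific uptake, the next two for titrations, and the last for repeats. Rank by both maximum inhibition and IC50, because a potent antibody may block only partially. Buy one lot of labeled LDL and keep it dark at 4°C, since freezing aggregates it.

If the window is small, add about 1 µM statin overnight. Should that fail, use 293T with little receptor plasmid and gate on modest expression. Those cells are also the better choice for testing receptor variants or other species, while primary hepatocytes are worth saving for confirmation of your best one or two.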